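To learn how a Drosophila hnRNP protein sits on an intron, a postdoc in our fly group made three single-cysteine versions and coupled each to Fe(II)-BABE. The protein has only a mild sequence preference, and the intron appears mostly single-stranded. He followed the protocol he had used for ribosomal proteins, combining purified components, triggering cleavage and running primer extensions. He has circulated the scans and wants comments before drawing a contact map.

Add splicing-competent fly nuclear extract to 9% (v/v) and probe again. A purified mixture suits folded ribosomal RNA, whereas an exposed intron gives this protein many low-affinity places from which to cut. Proteins in the extract probably take up those places, and the lower background can more than repay the radicals lost to scavenging.

Combine the extract with 0.1 µM RNA, 1 mM ATP and 20 mM creatine phosphate. Try both 0.9 and 1.2 µM conjugate, even if less saturates the intron in buffer. After binding, chill the tubes and cleave on ice for 10 minutes with 5 mM fresh ascorbic acid and 0.025% H₂O₂.

The reference lane should contain mock-conjugated cysteine-free protein in identical extract. Scale the lanes by their invariant bands and calculate sample-to-reference ratios, treating 2 or more as strong and repeating anything between 1.2 and 2.

Applying this to a fly protein is an extrapolation from a single system. He should therefore titrate in both buffer and extract, and draw the map from whichever gives the highest repeatable ratios.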